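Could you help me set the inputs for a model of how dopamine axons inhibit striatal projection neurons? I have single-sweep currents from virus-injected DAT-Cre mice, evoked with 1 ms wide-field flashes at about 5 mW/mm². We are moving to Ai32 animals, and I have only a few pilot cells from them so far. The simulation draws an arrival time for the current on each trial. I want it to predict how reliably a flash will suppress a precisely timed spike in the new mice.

Most people would first stretch the viral timing distribution, making the reporter currents both later and perhaps twice as variable. That would probably make your model underestimate how reliably inhibition arrives.

Shift the distribution and keep its width. Reporter axons presumably express less ChR2 and reach threshold later, but a strong flash can still fire them at nearly the same moment on every trial. Adding a constant delay c to latency L gives SD(L + c) = SD(L).

1. Confirm that both datasets share the same light power, flash duration, temperature, blockers and interval between flashes, because these can affect timing too.
2. Measure L from flash onset to current onset on every sweep. Calculate a mean and a standard deviation for each cell. The latter is its jitter, which an averaged trace would hide.
3. Plot L against sweep number, because drift inflates jitter. Shrinking amplitude alone need not disturb timing.
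4. Estimate c by subtracting the average of the viral cell means from the average of the pilot cell means.
5. Simulate reporter arrival times with the viral mean plus c and the viral within-cell jitter. Keep a separate mean for each route, and move the flash earlier by c if inhibition must arrive at the same moment as before.
6. As cells accumulate, compare per-cell means and per-cell jitter separately between routes, using Mann–Whitney tests and confidence intervals. Expect longer latencies and overlapping jitter values.
7. If failures or extra scatter appear, vary the light power to test for marginal stimulation, and consider polysynaptic recruitment.

The evidence for similar jitter is modest and may not extend to dim light, sparse inputs or other opsins. Rerun the model at the upper confidence limit of your reporter jitter to see whether a small difference would change your conclusion.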